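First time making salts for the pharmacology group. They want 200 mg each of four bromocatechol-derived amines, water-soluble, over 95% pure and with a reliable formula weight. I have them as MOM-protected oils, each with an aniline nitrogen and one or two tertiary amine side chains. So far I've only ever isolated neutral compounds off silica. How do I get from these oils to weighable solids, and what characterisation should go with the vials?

I'd use HBr to remove the MOM groups and make the salts in one step. Avoid HCl, which can debrominate these electron-rich rings or exchange bromine for chlorine, depending on the isomer. With HBr, any bromine released can go back on. Pilot each on 30 mg, and allow about 400 mg of each oil.

Purify the oils first if needed. Slowly add acetyl bromide (4 equiv, exothermic) to each in dry methanol (0.1 M) at -60 °C. Stir for 30 minutes, then about 12 hours at room temperature until LCMS shows completion, and evaporate without aqueous workup. Triturate with ether, filter and dry under high vacuum overnight.

If a salt is too hygroscopic, try the fumarate. Neutralise with cold bicarbonate and extract repeatedly at pH 8 to 9. Work quickly under nitrogen, since aminophenols oxidise, especially free catechols. Dissolve the base in minimal isopropanol and add one equivalent of fumaric acid per side-chain amine in warm ethanol. Add ether until cloudy, scratch and refrigerate. If it oils, decant and triturate with fresh ether. For stubborn gums, try tartaric acid or freeze-dry from water.

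Supply proton and carbon NMR, HRMS, HPLC purity and CHN analysis on the final salt. Check LCMS for desbromo (78 lower) and chloro (44 lower) impurities. Measure the stoichiometry by bromide analysis, since HBr can protonate the aniline too, or by integrating fumarate (about 6.6 ppm in DMSO-d6) with a long relaxation delay. Quantitative NMR against a weighed standard gives the effective formula weight, including water and solvent.

Label amber vials with batch, salt ratio, formula weight and tested solubility. Store them desiccated at -20 °C, and ask for fresh solutions daily.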